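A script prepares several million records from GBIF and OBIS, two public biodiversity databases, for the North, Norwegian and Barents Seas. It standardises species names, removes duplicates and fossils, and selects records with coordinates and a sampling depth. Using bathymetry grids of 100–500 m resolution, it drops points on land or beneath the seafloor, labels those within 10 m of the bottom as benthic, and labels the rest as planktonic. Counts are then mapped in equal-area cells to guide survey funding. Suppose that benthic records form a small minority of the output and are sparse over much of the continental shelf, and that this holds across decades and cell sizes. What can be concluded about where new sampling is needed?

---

A shortage of benthic labels could reflect either little seabed sampling or the way records pass through the script. Name standardisation and fossil removal should have modest effects, since neither systematically removes living seabed fauna. Removing duplicates may collapse replicate grabs, reducing counts, but it leaves a record at each location and so cannot empty a cell.

Requiring a sampling depth matters more. Grab, dredge and trawl records may omit it because the gear implies the bottom, or store it only as station water depth. Such records disappear before classification, although their number cannot be judged from the output.

The seafloor test is more directly selective. A true benthic sample lies exactly on the boundary used to reject errors. The grid gives one depth for a patch 100 to 500 m across, while the sample has its own depth, affected by relief, tide and positioning. If the mismatch is roughly symmetrical, about half of valid bottom samples will appear to lie beneath the seafloor and be dropped, even on flat ground where the discrepancy is tiny, though reported results on such losses are mixed. Those appearing more than 10 m above it will be called planktonic. With a standard deviation of 10 m, only about a third would retain the benthic label, while midwater records would pass almost untouched. A survey with a consistent depth offset could vanish entirely, creating an apparent geographical gap.

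Agreement across decades and cell sizes offers no reassurance, because the same rules act on every subset. Plankton sampling also generates many records per station, so a minority share need not mean less effort.

These maps cannot yet show where new sampling is needed. Substantial loss of valid benthic records is very likely, although real gaps may coexist with it. Before allocating funds, rerun the script with habitat assigned from taxon, life stage and gear, retaining bottom records with missing or apparently excessive depths. Only areas that remain sparse after that recovery should become survey priorities.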